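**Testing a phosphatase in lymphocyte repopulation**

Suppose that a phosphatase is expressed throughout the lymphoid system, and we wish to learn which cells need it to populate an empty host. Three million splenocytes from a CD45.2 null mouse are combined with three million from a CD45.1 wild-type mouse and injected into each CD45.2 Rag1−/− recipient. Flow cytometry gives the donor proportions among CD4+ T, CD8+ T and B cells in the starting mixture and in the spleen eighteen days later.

Two wild-type donors do not necessarily compete equally in this assay. CD45.1 CD8+ T cells can end up two to ten times as abundant as their CD45.2 counterparts, although CD4+ and B cells remain balanced. An irrelevant phosphatase could thus appear essential to CD8+ cells in every recipient.

The experiment therefore needs its own baseline.

1. Give a second group CD45.2 cells from wild-type littermates. Keep the competitor preparation, host strain, sex, dose and harvest day identical.
2. For each animal and lineage, calculate L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)].
3. Subtract mean control L from mean null L. Give a confidence interval, treating experiment as a block. This difference estimates the gene effect, provided that gene and background effects multiply.
4. Swap the markers to confirm that any defect follows genotype. Obtain absolute counts and measure division and death before calling it impaired expansion.

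The bias is unexplained, and the evidence comes from a single laboratory. Let concurrent controls establish its size in your colony, and never apply a fixed correction.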